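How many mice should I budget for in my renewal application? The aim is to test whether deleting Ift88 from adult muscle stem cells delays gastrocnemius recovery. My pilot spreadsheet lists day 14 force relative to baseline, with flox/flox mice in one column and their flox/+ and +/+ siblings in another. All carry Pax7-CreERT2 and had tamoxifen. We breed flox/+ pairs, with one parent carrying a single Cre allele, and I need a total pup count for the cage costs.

Remove the flox/+ mice from the sibling column before calculating anything. Deleting one allele can impair ciliation and regeneration, so including them can understate the effect and distort your budget. Recalculate the difference and within-group SD from +/+ and flox/flox mice alone. For 80% power at 5% significance, plan on n ≈ 16(SD/difference)² per group and about 8n pups. If few +/+ mice remain, extend the pilot first. The heterozygote deficit is poorly quantified, so plot those animals separately to see where yours fall.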